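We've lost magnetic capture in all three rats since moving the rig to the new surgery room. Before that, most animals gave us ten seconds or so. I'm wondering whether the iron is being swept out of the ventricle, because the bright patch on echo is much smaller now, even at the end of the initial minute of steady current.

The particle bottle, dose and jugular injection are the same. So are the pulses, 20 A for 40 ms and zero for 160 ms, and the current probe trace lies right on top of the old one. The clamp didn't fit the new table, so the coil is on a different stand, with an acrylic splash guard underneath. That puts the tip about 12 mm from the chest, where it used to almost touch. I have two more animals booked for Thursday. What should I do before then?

Get the tip back to almost touching the chest. The extra 12 mm is very likely the whole problem, because magnetic force falls steeply with distance. You're probably right that iron is being swept out, but the patch is small before pulsing starts, so the magnet is failing to collect it. The matching current trace only shows that the drive is unchanged.

Adapt the old clamp or raise the animal on a firm platform, and replace the acrylic with thin plastic film. Acrylic doesn't block the field, but it takes up room. Check that the stand doesn't flex during pulses and the tip doesn't get hot.

Before Thursday, compare both positions at 20 A with a gaussmeter, adding the depth from skin to ventricle. Alternatively, run your particles through tubing at those distances and compare how much is held. Do this on the new table, in case nearby steel matters, and make a spacer to reproduce the gap.

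With the first rat, locate the right ventricle by echo, aim the tip there, and have steady current on before injecting. Keep the dose and pulses the same. If the patch returns to its old size, I'd expect capture to return too. If it stays small, check the aim, the catheter and whether particles are settling in the syringe before starting the second animal.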